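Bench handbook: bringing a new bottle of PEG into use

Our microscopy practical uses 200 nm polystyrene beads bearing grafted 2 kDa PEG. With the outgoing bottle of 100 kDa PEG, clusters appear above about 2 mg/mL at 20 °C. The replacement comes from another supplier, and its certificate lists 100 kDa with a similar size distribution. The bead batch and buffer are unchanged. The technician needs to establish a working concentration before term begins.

Changing polymer can raise the required dose some 40–50-fold when chains of 2–8 kDa replace long ones on these beads. Both bottles here contain 100 kDa material, so the existing threshold is the right starting point.

1. Prepare a 10 mg/mL stock and let it dissolve fully. This comfortably covers the expected onset after equal-volume mixing.
2. Make samples at 0, 1, 1.5, 2, 3 and 4 mg/mL final. A narrow bracket is enough to catch ordinary differences between lots.
3. Match the bead concentration to that used in class, because particle loading shifts the threshold.
4. Include a 3 mg/mL sample from the old bottle, which provides a direct comparison.
5. Store everything near 20 °C, since warming can redisperse the clusters.
6. Examine by microscopy after one day and at intervals for up to two weeks. Long chains build strings and branched clusters slowly, and these may never settle.
7. Confirm that dilution breaks up the clusters, then adopt a concentration slightly above the lowest positive one.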